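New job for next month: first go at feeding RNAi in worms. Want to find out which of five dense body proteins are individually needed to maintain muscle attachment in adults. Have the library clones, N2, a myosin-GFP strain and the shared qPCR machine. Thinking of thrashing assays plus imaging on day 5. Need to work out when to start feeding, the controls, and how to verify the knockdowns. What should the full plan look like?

Start feeding at late L4, so the muscle develops normally and you test maintenance. Earlier exposure can cause assembly defects, and several dense body genes are essential in embryos.

1. Sequence the clones. Include empty L4440 as the negative control, unc-22 for twitching, and unc-112 or pat-4 as an attachment control. GFP RNAi in the reporter strain shows how readily existing myosin is depleted.

2. Grow the HT115 cultures overnight in LB with 100 µg/ml ampicillin. Seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin, then induce overnight at room temperature. Use fresh plates.

3. Synchronize by bleaching and raise L1s on empty vector for about 44 to 48 hours at 20°C. Move about 150 late L4s per condition onto RNAi, calling that day 0.

4. Transfer daily to remove progeny. FUdR at 25 to 50 µM saves picking, but affects proteostasis, so confirm hits without it. Record bagged and dead worms, since losing them can hide your strongest phenotype.

5. On days 1, 3 and 5, film 20 worms per condition in M9 for 30 seconds after a minute of settling. Use N2, because tagged myosin or a roller marker can alter movement.

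6. Image 20 reporter worms on day 5, scoring disorganized filaments separately from detached cells. Score blind against age-matched controls and avoid squashing them.

7. Collect about 50 adults on day 2 or 3 for qPCR. Place primers outside the RNAi insert so that ingested RNA doesn't amplify, and normalize to cdc-42 and pmp-3. Book the machine now.

Run a controls-only pilot, then three independent replicates.

Negatives need the most care, because dense body proteins can persist after their mRNA falls. Check protein with an antibody or endogenous tag before calling one dispensable. For weak knockdown, extend to day 7 or use an RNAi-sensitive rrf-3 strain. If the protein still persists, auxin-inducible degradation is the better test.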